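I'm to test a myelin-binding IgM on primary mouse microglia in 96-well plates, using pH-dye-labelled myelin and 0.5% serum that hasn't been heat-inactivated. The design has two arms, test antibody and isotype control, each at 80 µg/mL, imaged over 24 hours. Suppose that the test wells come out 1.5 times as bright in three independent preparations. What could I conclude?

Myelin merely stuck to the cell surface would be the first objection, but this dye lights up in acidic compartments, so that is largely covered. I'm less comfortable that both arms have something added. With two interventions and no undisturbed condition, I can measure the distance between them without learning which one moved. Calling one a control doesn't stop cells from responding to it.

Here the supposedly idle addition is a nonbinding IgM, and such a control can reduce the 24-hour myelin signal. That rests on one product, and the mechanism is unknown, but primary microglia seem especially prone to it. If my control cut uptake by a third and my antibody did nothing, I'd get exactly 1.5. I'd get the same from a real 50% increase and an inert control. So I could conclude only that the two IgMs differ, and writing "promotes clearance" might launch a project on an inactive antibody.

An increase has to be shown against vehicle, with the isotype answering the separate question of specificity. I'll add wells containing cells, myelin and matched buffer to every plate, and remove preservatives from both antibodies. For each preparation I'll work out test/vehicle, control/vehicle and test/control from background-subtracted signals, and report all three with intervals derived from the log ratios. If the intervals for both test ratios sit above 1, I can claim specific stimulation. If only test/control does, I'll record stimulation as unproven and see whether control/vehicle accounts for the gap.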